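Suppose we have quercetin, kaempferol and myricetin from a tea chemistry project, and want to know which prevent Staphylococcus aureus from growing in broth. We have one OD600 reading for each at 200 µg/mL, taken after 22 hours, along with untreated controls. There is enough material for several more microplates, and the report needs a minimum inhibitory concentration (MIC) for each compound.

Start with what produces a reading. A test well's absorbance, T, combines cells, broth and compound. Subtracting a matching cell-free well, B, isolates growth. The solvent control, S, minus plain medium, M, gives uninhibited growth. With solvent held constant, percent inhibition is therefore 100 × [1 − (T − B)/(S − M)].

This describes one dose at one time. Inferring failure below 200 from failure at 200 requires inhibition never to fall as dose rises. Some flavonols break that assumption: at two to four times their MIC, they merely delay growth, and cultures catch up overnight.

The design follows from this. Lower doses must be measured directly. Because an effective interval may cover only one dilution, steps should be twofold. Because other compounds need large doses, the top must stay high. Thus we test about 8–512 µg/mL and evaluate every well.

The MIC is the lowest dose reproducibly preventing growth, with the series extended downward if necessary and any higher failures reported.

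Reversal is sparsely documented and laboratories' findings conflict, so verify it locally using replicate hourly curves over 24 hours.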